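# Growing Malassezia on single fatty acids

In minimal medium, lipid-starved *Malassezia* can fail to grow on oleic or palmitic acid supplied in Brij-58. Borrowing this carrier from protocols for *Saccharomyces* fatty acid synthase mutants then makes usable fatty acids look unusable. Use 1% Tergitol NP-40 instead, which supports growth with either acid but not by itself.

This holds for *M. furfur* CBS 1878 and *M. pachydermatis* CBS 1879, although evidence for Brij's failure is thin beyond *M. furfur* on oleic acid in 1% Brij. The cause is unknown: Brij may inhibit starved cells or deliver fatty acids poorly.

## Procedure

The starvation and stock preparation are workable recipes rather than proven improvements.

1. Suspend colonies from modified Dixon medium (mDixon) in water without Tween.
2. Starve about 5 million cells/ml for three days at 33°C and 180 rpm in minimal medium (glucose, ammonium nitrate and salts) without lipid or detergent. In these strains, viability halves in about a week.
3. Prepare 5 mM fatty acid in 10% Tergitol, then warm and filter it. Tenfold dilution gives 0.5 mM, which supports growth; 1 mM needs a double-strength stock. Rewarm saturated stocks before use.
4. Inoculate 96-well plates containing minimal medium with 1 mM fatty acid and 1% Tergitol. Include Tergitol-only and mDixon controls, and a cell-free blank for each supplement.
5. Read OD600 hourly for 72 hours at 33°C and subtract the blanks. Confirm growth microscopically, because saturated chains of 16 or more carbons partly aggregate, and blanks correct this imperfectly.

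## Interpreting growth

Failure with one carrier does not prove that a nutrient is unusable. Weak growth counts only if it exceeds the carrier-only control, since it may come from carried-over lipid. Even in Tergitol, other saturated acids can give less growth than palmitic acid. Tweens contain mixed fatty acids and cannot stand in for single ones.

## Choosing a carrier

The same ranking shouldn't be assumed for other strains, richer media or unstarved cells. If your conclusion hangs on absent growth, compare 1% Brij-58, 1% Tergitol and no detergent, each with and without 1 mM oleic acid, alongside mDixon. If cells grow without lipid, wash or starve them further. If only mDixon works, try palmitic acid or 2 g/l ox bile in Tergitol, or richer basal medium. If mDixon also fails, replace the inoculum.

For routine propagation, use mDixon without starvation or Tergitol. Keep Brij-58 wherever it already gives strong, fatty-acid-dependent growth, as with a *Saccharomyces* synthase mutant in rich medium. For a new *Malassezia* assay, start with 1% Tergitol.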